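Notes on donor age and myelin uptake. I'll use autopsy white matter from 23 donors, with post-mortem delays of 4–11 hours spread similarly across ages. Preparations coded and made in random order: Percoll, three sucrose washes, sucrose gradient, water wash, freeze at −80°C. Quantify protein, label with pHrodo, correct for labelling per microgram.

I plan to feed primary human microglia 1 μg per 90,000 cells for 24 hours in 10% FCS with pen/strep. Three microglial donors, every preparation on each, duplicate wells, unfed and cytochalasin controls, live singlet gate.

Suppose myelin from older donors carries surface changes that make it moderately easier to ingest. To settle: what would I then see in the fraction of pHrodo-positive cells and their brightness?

The pHrodo signal rises as labelled myelin enters acidic compartments. The positive fraction counts cells that have accumulated enough to cross a threshold, while brightness reflects how much acidified label they hold. With labelling corrected, easier ingestion should raise both, provided the assay remains responsive to uptake rate.

One risk is that 24 hours allows uptake to run to completion. The dose is about 11 pg of myelin protein per cell, a modest load that is unlikely to fill the cells. Exhausting the supply is more conceivable, but erasing the difference would require nearly all accessible myelin to be cleared, even from the younger preparations. Fine, lipid-rich fragments settle slowly, and primary human microglia vary widely in activity, so continued uneven uptake is more likely than complete clearance. As a rough illustration, if young myelin were half consumed, a 30% higher uptake rate would give about 59% consumption. The difference would be compressed but retain its direction. An earlier reading with a few preparations would show how much compression occurs.

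Another possibility is that endotoxin acquired at autopsy or during purification alters phagocytosis, since antibiotics would not remove it. To create an age trend, however, contamination would have to track donor age, and to hide one it would have to be large and erratic. Similar post-mortem delays and random preparation order leave little route to the former, while repeatedly washed material from normally sterile tissue makes the latter unlikely. Some added scatter is the more plausible consequence.

Older donors' myelin should therefore give a modestly higher fraction of pHrodo-positive cells and higher corrected brightness, compared within each microglial donor. If a particularly active culture approaches 100% positive, the fraction will flatten and brightness will be the more informative measure.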